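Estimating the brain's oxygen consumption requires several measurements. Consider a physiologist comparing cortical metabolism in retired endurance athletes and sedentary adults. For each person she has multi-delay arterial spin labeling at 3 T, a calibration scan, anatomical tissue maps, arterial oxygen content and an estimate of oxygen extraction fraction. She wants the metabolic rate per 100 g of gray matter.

By the Fick principle, oxygen consumption equals flow multiplied by arterial oxygen content and extraction fraction. Any proportional error in flow passes straight into the answer.

Conventional partial volume correction introduces such an error by treating cerebrospinal fluid (CSF) as silent. Label reaches this fluid within normal delays, leaving cortical estimates some 10% high and choroid plexus estimates some 30% high. Groups with different sulcal widths may be biased unequally.

CSF should therefore be modeled routinely. Align the gray matter, white matter and CSF fractions with the difference images, and subtract a fitted arterial component. Within each 5×5 neighborhood, obtain the least-squares solution of ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF, where fractions p weight pure signals m. Fit mGM across delays with the Buxton model, and enter that flow into the Fick equation.

The coefficient mCSF mixes fluid and arterial signal and is no measure of blood–CSF exchange. Because validation is limited to simplified simulations, calculate the metabolic contrast with and without CSF and report how much it depends on that choice.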